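A hasty reader would take improved editing precision to mean more correct edits. In zebrafish prime editing, however, a chemical spacer in the guide RNA suppresses faulty insertions without detectably adding exact ones. Precision, the exact share of edited reads, climbs mainly because its denominator shrinks. Any intervention that reaches a denominator can masquerade as an effect on the numerator.

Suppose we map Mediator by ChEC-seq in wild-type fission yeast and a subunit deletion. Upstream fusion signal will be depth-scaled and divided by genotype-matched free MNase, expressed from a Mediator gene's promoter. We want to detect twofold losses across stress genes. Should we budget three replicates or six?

Here too the intervention can reach the denominator, producing a bias that replication only measures more precisely.

| Role | Editing | Mapping |
|---|---|---|
| Intervention | Spacer | Deletion |
| Numerator | Exact reads | Fusion cleavage |
| Denominator | Edited reads | Free-MNase cleavage |

In budding yeast, a deletion can raise free-MNase abundance and signal despite depth scaling. A doubling would mimic the very loss we seek. In fission yeast this remains a suspicion.

Budget first for western blots of both proteins and an overlay of scaled control tracks. If either differs between genotypes, divide signal in each gene's upstream 500 bp by that in the 500 bp centered on its transcription end site, within one library. Confirm that these ends are accessible and unbound in both strains. Score free MNase separately as a negative control, then choose replicate numbers from the new ratio's scatter.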